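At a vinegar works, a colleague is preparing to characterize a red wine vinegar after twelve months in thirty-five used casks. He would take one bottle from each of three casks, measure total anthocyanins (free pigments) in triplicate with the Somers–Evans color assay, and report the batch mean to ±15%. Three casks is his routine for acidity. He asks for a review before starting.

A cask count suited to acidity cannot simply be borrowed for pigment. In low-anthocyanin Touriga Franca wine given a year in new French oak, Somers–Evans anthocyanins show a between-barrel coefficient of variation (CV) of 30–50%, some ten times that of total phenols. Whether vinegar in old wood follows suit is unsettled, but at 40% his three casks would give about ±100%, and triplicates cannot replace casks.

He should begin with two separate bottles from each of six nearly mature casks, running each pair in triplicate on different days. The same bottles should go through liquid chromatography, which can give CVs of 3–10% in other barrel-aged red wines.

If Somers–Evans comes out near 10% or lower, he can keep it and use five casks. If it is higher and paired bottles disagree as much as casks, he should tighten handling and daily assay consistency, then repeat. If the bottles agree and only Somers–Evans scatters, chromatography is the first thing to try. If both scatter, he should sample n = (t × CV/15)² casks, taking Student's t for 95% confidence at n − 1 degrees of freedom.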